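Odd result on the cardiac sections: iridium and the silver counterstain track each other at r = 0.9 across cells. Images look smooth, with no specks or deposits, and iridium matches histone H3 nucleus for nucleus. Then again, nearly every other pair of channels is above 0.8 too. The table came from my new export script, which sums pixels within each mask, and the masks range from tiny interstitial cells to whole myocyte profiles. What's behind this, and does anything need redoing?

This is almost certainly cell size. A summed value grows with mask area, so a large myocyte scores high in nearly every channel and a tiny interstitial cell scores low, making unrelated channels correlate. Silver nitrate can form flakes with iridium that make those two channels correlate, but your clean images and the match between iridium and H3 argue against that and give no reason to restain or reacquire. Only the table needs redoing.

1. Plot a few summed channels against mask area. Strong upward trends will confirm the explanation.
2. Export mean intensity, or divide each sum by its pixel count, keeping area as a separate column. Do this before any arcsinh transformation.
3. Recalculate the correlations. Most should fall substantially, while iridium and H3 should stay closely linked. Some correlation with silver may remain because both stains reflect how much tissue is present.
4. Rerun any gating, clustering or statistics based on the sums.

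If everything still correlates, compare a few cells against measurements from established software to catch a channel or mask indexing bug, then look within each cell type and image for shared staining differences.

For nuclear markers, use nuclear masks, since whole-cell means dilute the signal in large myocytes and many profiles miss the nucleus altogether.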